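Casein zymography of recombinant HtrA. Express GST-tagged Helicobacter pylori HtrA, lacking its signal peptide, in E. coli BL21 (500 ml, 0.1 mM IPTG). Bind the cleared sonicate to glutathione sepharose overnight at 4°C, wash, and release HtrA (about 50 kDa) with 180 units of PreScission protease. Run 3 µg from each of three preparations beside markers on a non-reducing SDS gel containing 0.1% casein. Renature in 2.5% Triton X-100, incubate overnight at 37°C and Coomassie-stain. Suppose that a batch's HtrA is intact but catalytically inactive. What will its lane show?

A zymogram turns clear only where a protease refolds and digests the embedded casein. Inactive HtrA should leave that casein in place, so the question is whether anything else in the preparation could clear it.

PreScission protease deserves consideration because plenty is added and, at about 46 kDa, it would run close to HtrA. However, it carries a GST tag and should largely remain on the glutathione resin. It also recognises a specific sequence, LEVLFQ/GP, which casein lacks. Even appreciable carryover should therefore give no clearing.

Host proteases could survive a single affinity step, and overnight zymography can detect nanogram amounts. E. coli DegP is the most relevant, being a casein-degrading homologue of similar size. To mislead, it would have to remain through the washes, emerge during a mild cleavage elution, refold after SDS and digest enough casein to show against micrograms of overlying protein. It has no particular affinity for the resin, and it matures in the periplasm while the fusion folds in the cytoplasm, which limits mixed assembly. A faint trace is possible, but a convincing band is unlikely from washed material. BL21 also lacks Lon and OmpT.

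The HtrA itself will take up Coomassie. Assuming a band volume of roughly 5 to 10 µL, 3 µg adds about 0.3 to 0.6 mg/mL of protein to a casein background of at most 1 mg/mL, which should be visible.

The inactive batch's lane should therefore remain blue with no clear zone, probably showing a darker band near 50 kDa. Active batches should show clearing around that position, possibly with additional bands from oligomers or self-cleaved forms. An active preparation on the same gel would confirm that renaturation worked, making the absence of clearing a fair indication of inactivity.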